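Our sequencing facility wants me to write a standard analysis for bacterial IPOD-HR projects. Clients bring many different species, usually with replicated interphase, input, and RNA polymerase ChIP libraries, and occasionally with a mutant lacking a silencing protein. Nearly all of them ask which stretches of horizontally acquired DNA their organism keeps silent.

The usual pipeline reports only high-scoring domains, which wrongly assumes that all bound DNA accumulates at the interphase. H-NS territory does in *E. coli*. In *Vibrio cholerae*, however, AT-rich foreign DNA overlapping H-NS is often depleted, and the enriched domains are GC-richer with an excess of metabolic genes. Those are silent too, so a client might never notice the omission.

My pipeline will therefore make two passes, one on the robust z-scores and one on those scores multiplied by −1, each with its own percentile thresholds. Negative calls must show depletion against input before polymerase is subtracted, or active genes could slip in as artifacts. Every call needs low transcription, replicate support, and adequate unique input coverage.

The report will compare each class with the remaining genome for AT content, mobile elements, and known binding, using length-preserving permutations. Why some complexes are depleted is unsettled, so I cannot predict the sign for a new species. I will ask clients for known silenced loci, and test individual domains for derepression when they supply a mutant.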